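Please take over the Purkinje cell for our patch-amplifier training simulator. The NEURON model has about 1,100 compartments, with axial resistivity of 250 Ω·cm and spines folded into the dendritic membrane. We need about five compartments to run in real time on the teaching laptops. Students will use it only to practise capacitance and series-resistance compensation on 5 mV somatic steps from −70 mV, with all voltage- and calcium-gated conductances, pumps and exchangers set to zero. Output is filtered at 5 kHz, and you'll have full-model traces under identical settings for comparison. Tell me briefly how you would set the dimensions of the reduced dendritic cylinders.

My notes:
What I have to reproduce is the current a pipette sees during a small passive step. Charge enters through the series resistance, fills the soma quickly, then spreads through the axial resistance into a much larger dendritic capacitance. Students need both the fast component and the slow tail, so the cylinders must preserve how much membrane there is and how hard it is to reach.

Would distorted volumes matter? Collapsing a tree changes its surface-to-volume ratio, which would upset calcium accumulation in an active model. Here the gated conductances, pumps and exchangers are all zero, so nothing turns concentration into current. I can choose diameters on electrical grounds alone.

The spines could get lost in the transfer, and they account for much of a Purkinje cell's capacitance. They are already folded in, though, so keeping the same correction carries their capacitance and leak across exactly once. I just need to sum areas using the original convention.

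Are five compartments too few? The 5 kHz filter smooths components faster than a few tens of microseconds, and the somatic transient is dominated by a small number of slower ones. Fine distal branches are not individually distinguishable from the pipette. The proximal dendrite shapes the early current most, so it deserves the finest division.

I'll keep the soma unchanged and group the dendrites into four bands of increasing electrotonic distance, each becoming one cylinder in a chain. Each gets its band's total membrane area, A, and effective axial resistance, R, with sister branches combined in parallel. Keeping resistivity ρ at 250 Ω·cm, the diameter is the cube root of 4ρA/(π²R), and the length is A divided by π times that diameter. The shapes may look unanatomical, which is harmless here. I'm confident this ordinary reduction will serve for compensation practice, and overlaying the supplied full-model traces will show whether the axial resistances need a small adjustment.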